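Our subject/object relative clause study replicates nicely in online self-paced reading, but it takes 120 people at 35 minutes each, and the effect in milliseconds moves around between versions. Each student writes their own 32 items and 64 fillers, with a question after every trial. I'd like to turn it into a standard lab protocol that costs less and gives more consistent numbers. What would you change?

I'd freeze one item set and one script, because student-written materials are the likeliest source of the drift. Pool your existing data and choose 32 items with good accuracy and comparable length, frequency and plausibility. Match total length, including whatever follows the relative clause, because in a moving window a set of longer sentences can be read faster per word throughout. Keep noun type constant, since pronouns and inanimate heads can shrink the object relative cost considerably. Fix the fillers and questions too, because their difficulty sets how carefully people read.

For cost, cut the fillers to about 40 and ask questions after a random half of all trials, including some about who did what to whom. That should bring you to roughly 22 to 25 minutes. Keep questions on every experimental item if accuracy is an outcome.

Standardize the regions, exclusions and mixed model, and report the effect on log times as a percentage, since millisecond effects grow with slower reading. Some movement is just sampling error, so check whether past estimates differ by more than their standard errors predict.

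The largest saving may come from the Maze task, where readers choose each next word over a distractor. It usually gives larger, better localized effects with fewer participants, so pilot it with about 40 people. Stay with self-paced reading if you need continuity with earlier results.

Either way, run the frozen version once, then simulate from those data to set the sample size for 90% power.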